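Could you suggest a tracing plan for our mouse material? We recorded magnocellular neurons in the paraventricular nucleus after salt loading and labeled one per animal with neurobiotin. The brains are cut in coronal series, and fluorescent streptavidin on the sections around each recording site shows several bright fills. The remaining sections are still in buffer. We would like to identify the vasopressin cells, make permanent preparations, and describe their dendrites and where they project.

The usual routine is to find the axon and call everything else dendrite. In rats, however, these cells can send two to four axon-like processes from the soma and proximal dendrites. Stopping at one would inflate such a cell's dendritic tree and hide its central projections. The evidence is a few cells without confirmed initial segments, so let your own tracing decide whether mice are similar.

1. Complete fluorescence imaging, including vasopressin and, on candidate axons, vesicular glutamate transporter 2 (vGluT2).
2. Streptavidin already occupies the tracer, so give those sections biotinylated peroxidase alone (1:100) overnight, complete avidin-biotin complex for an hour, then diaminobenzidine. Otherwise treat sections alike to keep shrinkage even.
3. At 100×, list everything leaving the soma and proximal dendrites, including in neighboring sections. **Follow each process to its end before naming it, and continue after the first axon.** This matters most.
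4. Separate main axons, which are beaded and arc past the fornix toward the median eminence, from their collaterals and from independent axon-like processes. The last need vGluT2, a long course at constant diameter, or extensive branching into thin beaded strings. Leave short, finely beaded dendritic offshoots unclassified, in their own color.
5. Inspect the preoptic area, amygdala, lateral habenula and the route beside the third ventricle toward the suprachiasmatic nucleus. Screen alternate sections until label ends, then process those skipped.
6. If label vanishes at the fornix, stria medullaris or internal capsule, search along the tract and its targets. Draw any gap and call the connection inferred.
7. Photograph each origin through focus, since tracer can enter a touching neuron's process. Accept continuous tubes and reject dots of endogenous biotin.
8. Report origins and branch points per class, with and without ambiguous processes. Filling is incomplete, so these are minimums.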